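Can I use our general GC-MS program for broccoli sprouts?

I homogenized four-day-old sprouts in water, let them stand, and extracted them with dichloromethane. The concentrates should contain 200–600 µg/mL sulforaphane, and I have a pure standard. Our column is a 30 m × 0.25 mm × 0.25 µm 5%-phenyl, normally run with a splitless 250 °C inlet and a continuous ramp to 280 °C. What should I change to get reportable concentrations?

Best answer: Change the oven program first. Heat turns sulforaphane into 3-butenyl isothiocyanate (3-BITC), and a continuous ramp exposes it to a hot column for minutes. Cooling the inlet cannot prevent that loss.

1. Run helium at 1.5 mL/min. Hold 60 °C for 1 minute, climb at 10 °C/min to 150 °C and stay there for 14 minutes, or longer if sulforaphane has not completely eluted. Then climb at 20 °C/min to 280 °C and hold for 10 minutes.

2. Inject at 225 °C with a 20:1 split, which should cost under 1%. Your present inlet settings could destroy more than half.

3. Keep the transfer line at 250–290 °C, since passage through it is too brief to matter.

4. Run the standard in full scan and plot m/z 113 over the entire run. A broad hump or raised baseline just before sulforaphane, with the 3-BITC spectrum, means column breakdown and calls for a lower elution temperature. A sharp, early 3-BITC peak means inlet breakdown and calls for more split or a cooler inlet.

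5. When no hump remains, calculate percent degradation from peak areas as 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)], aiming below 1%. Using the early peak while a hump persists will understate the loss.

6. Calibrate over your sample range with an internal standard such as 2,6-dimethylphenyl isothiocyanate. Your extracts should be well above the full-scan quantitation limit of roughly 25 µg/mL. Report free sulforaphane, because the protein-bound form and unhydrolyzed glucoraphanin are not measured.

These conditions are not fully validated, and the evidence for column loss is qualitative. A faster program may work on your instrument, but first compare its hump and its response relative to the internal standard with those from the 150 °C hold.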